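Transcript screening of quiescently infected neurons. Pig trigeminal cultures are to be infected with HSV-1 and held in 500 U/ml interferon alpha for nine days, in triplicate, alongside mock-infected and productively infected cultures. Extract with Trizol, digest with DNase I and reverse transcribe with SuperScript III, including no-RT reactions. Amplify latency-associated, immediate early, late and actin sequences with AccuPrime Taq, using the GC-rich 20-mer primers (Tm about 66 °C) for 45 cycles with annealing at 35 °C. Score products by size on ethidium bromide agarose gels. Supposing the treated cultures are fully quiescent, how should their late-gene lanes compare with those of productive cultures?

Let's start with what the templates should contain. Productive cultures have abundant late transcripts, while fully quiescent cultures should have essentially none. To see that as a band versus an empty lane, we need primers that amplify nothing when their target is absent.

Now we put the two temperatures side by side. The primers melt at about 66 °C, and we are annealing at 35 °C, roughly 30 degrees lower. At that temperature, a short GC-rich match at the 3′ end can hold well enough for Taq to extend it during annealing and the ramp upward. Pig cDNA offers a great many such sites. Once a misprimed product carries primer sequences at both ends, it amplifies like a true target, and 45 cycles are ample to make even rare events visible. AccuPrime's hot start protects the setup, and its accessory protein helps specificity, but we can't expect either to offset so large a gap in every cycle.

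Would our controls rescue the reading? DNase and the no-RT reactions address leftover viral DNA, but those reactions lack the cDNA that supports mispriming, so they could look reassuringly clean. The mock cultures should expose the problem, although interferon changes the host transcripts and may produce extra bands absent from untreated mocks. With several products per lane, one could easily fall near the expected size, and agarose cannot establish its identity.

So we should expect multiple bands or smears in the quiescent late-gene lanes, and in the mocks too. Productive lanes may show a stronger correct band over that background, but we won't get a trustworthy present-versus-absent comparison, and true quiescence could be misread as late expression. We should run an annealing gradient around 58–65 °C using productive and mock cDNA, reduce to about 35 cycles, and confirm products by sequencing or an internal probe.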